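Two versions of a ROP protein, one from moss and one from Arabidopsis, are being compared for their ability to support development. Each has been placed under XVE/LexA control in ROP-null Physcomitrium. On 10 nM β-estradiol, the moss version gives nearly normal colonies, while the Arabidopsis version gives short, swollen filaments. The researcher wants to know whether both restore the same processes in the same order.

**Which concentrations should come next?** Test both lines at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, recentring each if necessary. Every transition may lie below 1 nM, some just a doubling apart.

**Has the Arabidopsis version reached its limit?** That is unknown until 1 µM is tried, as some lines require it. If expression or rescue increases, sample between 1 nM and 1 µM.

**Should transcripts define the thresholds?** No, use each phenotype's first appearance. RT-qPCR may blur low doses, and maximal expression may fall short of the native family's combined output.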